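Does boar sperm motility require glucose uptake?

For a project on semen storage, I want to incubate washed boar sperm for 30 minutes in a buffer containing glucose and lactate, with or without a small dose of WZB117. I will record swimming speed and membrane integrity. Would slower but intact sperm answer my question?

Using a small dose is common, but it does not guarantee normal respiration, which can also power swimming. In activated human CD4+ T cells, brief serum-free exposure to WZB117 lowers oxygen uptake at doses far below those that fully block glycolysis. Labs report different outcomes, and sperm need their own check.

Run a dose series against vehicle, recording oxygen uptake and acidification first without glucose, then with it. Look for largely blocked glycolysis in viable sperm. If oxygen uptake changes beforehand or falls below vehicle afterwards, don't credit glucose yet. Try omitting and restoring it.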